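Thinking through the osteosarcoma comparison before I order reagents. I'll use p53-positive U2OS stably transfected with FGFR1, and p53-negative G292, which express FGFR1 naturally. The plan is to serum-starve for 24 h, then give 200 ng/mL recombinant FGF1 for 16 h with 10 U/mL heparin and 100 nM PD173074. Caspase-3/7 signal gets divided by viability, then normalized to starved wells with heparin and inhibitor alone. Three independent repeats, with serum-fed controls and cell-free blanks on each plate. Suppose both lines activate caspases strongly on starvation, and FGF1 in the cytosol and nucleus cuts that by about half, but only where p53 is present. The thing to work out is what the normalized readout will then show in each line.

Let's start with what this method relies on. Delivering added FGF1 to the cytosol and nucleus is established mainly in fibroblasts and receptor-transfected cells, including U2OS with FGFR1. It needs a suitable receptor, endocytosis and passage across an endosomal membrane, and it is favoured by serum starvation. Receptor kinase activity is generally dispensable for that passage, so 100 nM PD173074 should suppress signalling while allowing entry. Our 200 ng/mL is roughly 12 nM, ample for receptor binding, and heparin stabilizes the protein during the incubation.

Does G292 have the same properties? We might worry that it delivers FGF1 poorly, making failed entry look like a need for p53. But it has FGFR1, receives the same starvation, and gives us no particular reason to expect a transport defect. More decisively, under our supposition G292 is unprotected whether FGF1 enters or not, so even complete delivery failure would leave its number unchanged. A fractionation blot would support a later claim about p53, but the prediction does not depend on it.

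The readout also assumes that there is caspase activity to suppress and that viability reasonably tracks cell number. We have strong activation in both lines, so neither sits at the assay floor. Any extra stress from the inhibitor is also present in each line's reference wells. If protection preserves more cells, dividing by viability could enlarge the effect somewhat: half the total caspase signal with 20% more viability gives about 0.42. That changes the size modestly and leaves the pattern intact.

We should therefore see about 0.5 in U2OS-FGFR1, possibly a little lower, and about 1.0 in G292, with each line's starved heparin-plus-inhibitor control set to 1. Serum-fed controls should sit well below 1 in both. The planned normalization should show the supposed difference clearly.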